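A Smoothened (SMO) mutant that fails to activate Hedgehog transcription can still suppress a ciliary protein kinase A (PKA) reporter. Assuming that such a mutant has lost ciliary PKA inhibition, or reading a low signal as pathway activation, can therefore mislead you. Results differ between labs, so check this in your own cells.

The reporter is a cilium-targeted, GFP-tagged VASP peptide, stained for phosphorylation after forskolin stimulation. In Smo-null NIH/3T3 fibroblasts with inducible, tagged SMO, treated with the agonist SAG:

- Wild-type SMO lowers the signal and induces Gli1.
- The pseudosubstrate mutant W622A/R632A/R633A (WRR) also lowers the signal, but fails to induce Gli1.
- A635S, designed to turn the pseudosubstrate into a substrate, lowers the signal less than wild type does and fails to induce Gli1.

Why WRR splits the readouts is unknown. Its suppression survives both pertussis toxin, which blocks Gαi/o, and mutation of a second inhibitor-like motif. WRR might inhibit PKA only partly, enough for the reporter but not for transcription, or it might disrupt a separate step that transcription needs. Either way, a low signal proves neither normal PKA binding nor pathway activation.

To test a mutant:

1. Measure the reporter and Gli1 mRNA, with and without SAG, beside null and wild-type cells. Don't rely on WRR as a negative control for suppression. A635S is a workable control for impaired suppression, but don't assume that it reaches the null level. Check that ciliary SMO levels match across lines.
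2. For the reporter, 100 nM SAG for 24 hours, then 100 nM forskolin for 15 minutes, works. First, without SAG, titrate forskolin to an intermediate response and confirm that the PKA inhibitor H89 blocks it.
3. Segment cilia on GFP, subtract the surrounding background in each channel, and divide phospho-VASP by GFP.
4. If the readouts disagree, a SAG titration beside wild type is the first thing to try, though it isn't established that this exposes a partial defect.

Not every mutant splits the readouts. Constitutively active SMO-M2, and SMO mutated only in the second motif, both suppress the reporter and induce Gli1. Whether WRR's split holds at endogenous expression, without forskolin, or in other cell types is open, so measure both readouts there too.

If SAG-treated wild type doesn't differ from null, fix the assay first. If the readouts agree, rely on that only for those mutants and conditions. If your mutant lowers the signal without inducing Gli1, report both, and don't use either as a proxy for the other.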